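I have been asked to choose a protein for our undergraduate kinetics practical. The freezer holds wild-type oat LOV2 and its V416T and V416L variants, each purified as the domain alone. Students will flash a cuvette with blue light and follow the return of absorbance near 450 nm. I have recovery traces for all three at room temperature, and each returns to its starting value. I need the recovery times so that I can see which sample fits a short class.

Would these mutations cause trouble? If LOV2 were caging an enzyme, I would expect extra dark activity and possibly a much smaller change in shutoff than the domain suggests. Evidence there is limited and mixed, so I would check each fusion against its parent. But these samples have no partner to restrain, and the domain's own recovery is exactly what we want. I will fit A(t) = A∞ − ΔA·exp(−t/τ), inspect the residuals, and choose a sample for which five times τ fits comfortably within the session.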